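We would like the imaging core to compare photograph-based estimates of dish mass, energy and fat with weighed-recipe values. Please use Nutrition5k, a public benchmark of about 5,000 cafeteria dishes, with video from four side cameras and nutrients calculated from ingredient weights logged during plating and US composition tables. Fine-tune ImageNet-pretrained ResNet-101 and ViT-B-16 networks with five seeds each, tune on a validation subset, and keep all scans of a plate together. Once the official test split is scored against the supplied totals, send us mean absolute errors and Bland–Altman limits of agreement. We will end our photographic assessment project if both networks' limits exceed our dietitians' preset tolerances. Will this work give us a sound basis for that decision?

Successive scans of one plate look alike and could flatter performance if divided between training and testing, but keeping them together removes that route. An unlucky training run is also unlikely to decide the outcome, given two architectures, five seeds each and separate validation. Composition tables only approximate the energy and fat in real food, yet weighed-recipe assessment uses such tables too, so they suit the intended comparison.

The supplied totals, however, come from weights logged during cafeteria plating, and are not equivalent to recipes checked by a dietitian. Nutrition5k contains some implausible ingredient masses and records that do not match the pictured food. A wrong weight passes into mass, energy and fat, so a network that judges the photograph correctly is charged with the logging error.

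Bland–Altman limits are especially sensitive to this because they depend on squared differences. For illustration, a true error standard deviation of 60 g gives limits of about ±118 g. Among 700 test dishes, one record wrong by 2,000 g adds roughly 5,700 to a variance of 3,600, widening the limits to about ±189 g. Mean absolute error would rise by only 3 g. Both networks and every seed are scored against the same records, so requiring both to fail offers no protection.

Scoring against the supplied totals alone is therefore not a sound basis for ending the project. Faulty records could plausibly reverse the decision, although that depends on how many fall in the test split and how tight the tolerances are. Before training, a dietitian should screen ingredient weights across all splits under preset plausibility rules, check flagged dishes against their images, and correct or exclude demonstrable errors without seeing any predictions. The core should then report both the official and the audited test results, with the stopping rule applied to the audited limits.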